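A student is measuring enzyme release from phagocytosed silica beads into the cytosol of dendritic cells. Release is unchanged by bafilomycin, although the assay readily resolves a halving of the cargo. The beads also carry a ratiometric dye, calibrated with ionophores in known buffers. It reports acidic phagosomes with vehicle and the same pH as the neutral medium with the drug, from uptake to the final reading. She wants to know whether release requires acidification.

Write release as E(p), where p is phagosomal pH. The experiment compares E(vehicle pH) with E(drug pH), whereas the question compares E(vehicle pH) with E(neutral pH).

These comparisons can differ when bafilomycin leaves enough acidity to trigger release. Evidence on how often that happens is mixed, so check the pH under the drug before substituting one for the other.

Her calibrated readings give drug pH = neutral pH throughout. It follows that E(neutral pH) = E(drug pH) ≈ E(vehicle pH). The ordinary conclusion holds, and acidification is dispensable within her assay's sensitivity.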